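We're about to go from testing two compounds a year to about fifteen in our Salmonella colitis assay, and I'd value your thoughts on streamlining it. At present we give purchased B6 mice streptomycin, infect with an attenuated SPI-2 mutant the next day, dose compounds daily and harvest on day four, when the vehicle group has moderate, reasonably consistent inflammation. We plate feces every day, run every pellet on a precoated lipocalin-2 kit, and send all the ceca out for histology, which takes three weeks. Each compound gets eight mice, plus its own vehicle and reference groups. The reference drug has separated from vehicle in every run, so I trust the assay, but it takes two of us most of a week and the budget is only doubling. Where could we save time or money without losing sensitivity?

Your biggest saving is sharing controls. I'd do three runs of five compounds, with eight mice per compound, sixteen on vehicle and five on reference. That's 183 mice rather than 360, and the larger vehicle group strengthens every comparison. Spread treatments across cages, use Dunnett's test, and stagger harvests into two balanced blocks if needed.

Plate feces only on day one to confirm infection, then cecal contents on day four to catch antibacterial effects. Run lipocalin on day four and freeze the earlier pellets. Coating your own plates with a matched antibody pair, such as R&D's DuoSet, is much cheaper, but compare it with your kit once.

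Weigh and fix every cecum, but send only hits, borderline compounds and their controls for histology. First check that day-four lipocalin and cecal weight alone would have picked out the reference in your old runs. Keep the four-day schedule and eight mice per compound, since new compounds may be weaker than your reference.

Mouse numbers still nearly quadruple, so price those first. If they break the budget, prioritize compounds by cell activity and gut exposure, and reserve enough to repeat the hits.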